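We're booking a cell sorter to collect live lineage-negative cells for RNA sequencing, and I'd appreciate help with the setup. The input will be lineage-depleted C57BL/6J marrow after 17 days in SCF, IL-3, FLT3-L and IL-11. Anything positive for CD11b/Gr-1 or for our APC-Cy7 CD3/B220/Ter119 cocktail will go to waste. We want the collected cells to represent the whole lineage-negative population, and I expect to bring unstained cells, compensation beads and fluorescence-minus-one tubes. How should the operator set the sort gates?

Bring a matched isotype tube, and have the operator set the APC-Cy7 gate from it wherever it stains above the fluorescence-minus-one (FMO) tube. Mast cells can be the majority of your culture by then, and they can bind the cocktail nonspecifically, forming a broad, dim population. The FMO has no cocktail in it and cannot reveal this. Its gate would send those lineage-negative cells to waste, and no later analysis could restore them to your libraries.

1. Add FcεR1α in a channel of its own, alongside CD11b/Gr-1, so the operator can see the mast cells.
2. Prepare the sort sample, FMO and isotype tube from the same harvest, with identical staining and washes. In the isotype tube, retain every other reagent and replace the cocktail with controls matched for isotype, fluorochrome and concentration.
3. Acquire both controls on the sorter at the settings you will sort with. Use the FMO to judge spillover spread. If the isotype runs higher, extend the lineage-negative gate to include its dim population. If the two agree, leave the gate at the FMO.
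4. Run stained fresh marrow before collecting, and check that its known positives fall outside the collection gate. Raising the boundary can admit dim true positives, and the isotypes may be stickier or less sticky than the cocktail.
5. Collect lineage-negative FcεR1α-positive and FcεR1α-negative cells separately, and record the proportion of each.

The new gate does not remove the binding. If separation is too poor for sorting, heparin incubation can suppress the artifact, although its dose and effect on true staining are unsettled. Titrate it beforehand, using isotype tubes with and without it, and adopt it if background falls and real staining holds. Otherwise, titrate the cocktail or try a different fluorochrome.

Start collecting only after the controls have been compared and the fresh marrow positives clear the boundary.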